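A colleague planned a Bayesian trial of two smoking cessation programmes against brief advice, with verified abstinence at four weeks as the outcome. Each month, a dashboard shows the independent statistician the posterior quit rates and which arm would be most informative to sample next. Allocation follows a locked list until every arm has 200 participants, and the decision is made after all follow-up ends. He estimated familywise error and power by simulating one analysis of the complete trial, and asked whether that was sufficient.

His simulation is the right one. Extra calibration becomes necessary when interim calculations determine which arms keep recruiting. Dropping by expected loss can leave a treatment selectable on a lucky early estimate, or leave the control stuck with an unlucky one. That probably explains why it can raise false positives at a fixed total, and the remedy is a larger first stage before any stopping threshold is tuned.

Here the locked list takes every arm to 200 whatever the dashboard shows. No estimate is frozen early, and the final data have the same distribution as if nobody had looked. There is no first stage to enlarge.

He should proceed with the ordinary fixed-design justification. With all quit rates set to that of brief advice, he should report the fraction of simulated trials recommending either programme. With a worthwhile improvement, he should report power. If either misses its target, he can revise the sample size or margin and confirm on fresh simulations. If both pass, the design can go forward as written.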